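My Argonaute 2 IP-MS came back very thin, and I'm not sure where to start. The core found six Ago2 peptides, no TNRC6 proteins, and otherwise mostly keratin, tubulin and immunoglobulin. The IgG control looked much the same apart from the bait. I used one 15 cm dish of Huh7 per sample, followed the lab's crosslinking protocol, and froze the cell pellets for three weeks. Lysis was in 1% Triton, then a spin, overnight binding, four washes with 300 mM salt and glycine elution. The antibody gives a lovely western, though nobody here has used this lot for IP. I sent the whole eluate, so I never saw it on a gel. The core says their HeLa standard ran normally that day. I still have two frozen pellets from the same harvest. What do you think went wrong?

My best bet is that the antibody captured very little Ago2. A good western doesn't show that it binds folded or crosslinked protein. With only six bait peptides, missing TNRC6 is unsurprising, and the rest is ordinary background. Three weeks frozen should be harmless.

These are the causes I'd consider, in order:

1. The antibody captures poorly, or crosslinking masks its epitope. Try an IP-validated clone such as 11A9, at about 5 to 10 µg per dish on protein G, since rat antibodies bind protein A poorly.
2. Ago2 was lost in the spin. Triton alone extracts crosslinked material poorly, especially large TNRC6 assemblies. Even a standard 0.5 to 1 mM DSP can leave baits in large RNA-protein assemblies mostly insoluble, so check what your lab's protocol uses. Use RIPA with brief sonication before clearing. If you used DSP, omit reducing agents until elution.
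3. Ago2 stayed on the beads, because glycine elution can be incomplete. Ask for on-bead digestion, or elute in SDS for S-Trap or SP3 cleanup. Coupling the antibody covalently reduces immunoglobulin in the eluate.

One western should separate these. Take one pellet through the same protocol, saving cleared input, insoluble pellet sonicated in SDS, flow-through, first wash, glycine eluate and an SDS boil of the eluted beads. Reverse the crosslinks, load equal proportions and probe for Ago2. Signal remaining in the flow-through means poor capture, in the pellet means poor extraction, and in the bead boil means poor elution.

Run fresh uncrosslinked cells alongside. If only those work, reduce the crosslinking on a new harvest, starting around 0.1% formaldehyde for 10 minutes or 10 µM DSP for 30 at room temperature. The right DSP dose for Ago2 is uncertain, so titrate from 0.5 to 100 µM, take the highest dose that doesn't shift it into the pellet, and compare TNRC6 recovery with the uncrosslinked IP.

Use the second pellet to test any capture, extraction or elution fix, with two to four hours of binding and 150 mM salt washes. Return to MS once you see clear Ago2 depletion and TNRC6 enrichment over IgG, using three to five dishes per sample and keeping 10% for a blot.

If antibodies remain troublesome, use tagged Ago2 near endogenous levels. Avoid T6B peptide capture here, because it competes with the TNRC6 proteins you want.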